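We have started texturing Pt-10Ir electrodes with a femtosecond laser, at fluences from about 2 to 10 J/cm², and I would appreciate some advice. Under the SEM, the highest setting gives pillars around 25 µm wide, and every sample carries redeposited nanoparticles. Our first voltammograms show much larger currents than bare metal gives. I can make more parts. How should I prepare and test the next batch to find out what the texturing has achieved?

Your most important decision is to clean with a CO₂-snow jet. The nanoparticles inflate those early currents and shed during cycling, but the obvious remedy, sonication, also takes texture. Near 10 J/cm², one minute in ethanol can cost you pieces as big as 5–10 µm. Charge storage and capacitance drop although the pillars look fine. Snow offers similar stability and usually better performance, while still dislodging pieces up to 2–4 µm.

1. Mount each part firmly, with the nozzle trained on the laser spot at about 30° to the stage.
2. At 2–4 J/cm², texture a segment and then spray it. Near 10 J/cm², also try spraying while lasing, which may work better. Expect one-sided smoothing and roughly a sixth less fluence, and measure how much energy gets through the jet.
3. Photograph the same sites before and after spraying at about 1,000×, 5,000× and 20,000×. Size whatever has vanished, and settle on the least aggressive distance and duration that remove the nanoparticles. Simultaneous spraying needs separate parts for comparison.
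4. Run 45 voltammetry cycles on three or more electrodes per condition, including uncleaned ones. Use phosphate-buffered saline, 50 mV/s and −0.6 to 0.8 V against Ag/AgCl.
5. Reconstruct heights from 0° and 15° SEM pairs before and after cycling. Look for much smaller changes than in uncleaned parts in Sq (root-mean-square height) and Sdr (true area over projected area, minus one). Your deepest textures will reconstruct poorly, so inspect those images side by side. Gray patches could be dried saline.
6. From the stable conditions, pick the best by one-cycle ∫|I|dt and Randles-fit capacitance, both per geometric area. Impedance at 1 kHz will tell you little.

This advice rests on few electrodes and brief saline testing, and gentler sonication is untested. The penalty also varies with fluence, so add a sonicated set if you want to measure it.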